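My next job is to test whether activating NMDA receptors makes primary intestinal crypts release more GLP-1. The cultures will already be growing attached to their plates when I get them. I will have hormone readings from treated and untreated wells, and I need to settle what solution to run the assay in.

My instinct is to drop Mg²⁺ to unblock the receptors, but attached crypts can come away rapidly without it. So I'll give spare wells the full assay at 0 and 1.2 mM, with equal temperature, pH and handling, counting the same fields before and after. If both hold and viability and secretion are fine, I'll drop it. If only zero loses crypts, I'll try stepping down from 1.2 mM to the lowest level they tolerate, remembering that leftover block could mask a response. If zero is essential and they won't stay, I'll switch to GLUTag, which copes without Mg²⁺.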